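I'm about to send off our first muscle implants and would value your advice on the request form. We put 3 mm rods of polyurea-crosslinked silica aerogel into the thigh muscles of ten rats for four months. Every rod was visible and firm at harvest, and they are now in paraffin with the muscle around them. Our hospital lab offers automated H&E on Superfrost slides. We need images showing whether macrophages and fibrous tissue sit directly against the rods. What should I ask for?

Ask for egg albumin-coated glass slides, and speak to the technician so that the default isn't used out of habit. Your rods should section, but on Superfrost the slices are likely to drop off soon after staining starts. You would get muscle around an empty circle, and the macrophages you care about might be gone as well. If the lab offers silane or poly-L-lysine instead, decline, because those shed this aerogel too. Albumin gives you the best prospect of keeping it until the coverslip is on.

Have them cut several 5 µm sections per block, as hard rods can take a few tries. Send an unimplanted rod for embedding too. Albumin has not been widely tested for this, so run that control and one muscle section through their stainer first. Have someone confirm that each rod is present before dewaxing and at the end, and only then approve the rest.

Give your pathologist the control, the coating details and your harvest notes. Since every rod was there at harvest, an empty circle calls for a recut and should not be read as breakdown.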